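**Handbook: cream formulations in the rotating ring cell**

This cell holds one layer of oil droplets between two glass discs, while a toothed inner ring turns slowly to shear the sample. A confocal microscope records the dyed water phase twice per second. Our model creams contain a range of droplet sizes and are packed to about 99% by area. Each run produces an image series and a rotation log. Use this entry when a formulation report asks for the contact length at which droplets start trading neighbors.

Half a second between scans can hide a contact's entire collapse. However slowly the ring turns, even non-sticky droplets may lose a contact with about one junction width still flat.

1. Scan a small region rapidly, because collapse can take under 50 milliseconds.
2. Record flat length and junction width where shrinkage accelerates, over many events. Assuming that junctions must touch can underestimate this threshold.
3. Change scan and rotation speeds to expose any dependence on either.
4. Report your measured threshold, because the one-width guide has little testing across cell designs.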